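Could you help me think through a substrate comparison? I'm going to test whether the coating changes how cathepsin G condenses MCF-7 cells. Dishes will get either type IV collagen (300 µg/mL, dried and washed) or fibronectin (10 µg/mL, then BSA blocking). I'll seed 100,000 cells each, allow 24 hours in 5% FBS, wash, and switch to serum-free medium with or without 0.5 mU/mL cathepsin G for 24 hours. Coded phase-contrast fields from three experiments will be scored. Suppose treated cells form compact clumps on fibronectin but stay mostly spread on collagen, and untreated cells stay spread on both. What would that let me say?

The useful comparison is the effect of cathepsin G within each coating, and your design provides it. Untreated cells staying spread on both surfaces would show that neither the coating nor a day without serum is enough to cause clumping. Coded fields and three experiments protect against selective scoring and the odd bad dish.

Since this is a protease treatment in serum-free medium, I did consider whether the clumps could simply be dying cells. For that to explain your result, the enzyme would have to kill extensively on fibronectin while sparing the same cells on collagen, and the dying cells would have to gather into compact masses. MCF-7 cells generally tolerate 24 hours without serum, especially after a day attaching in 5% FBS, and the spread cells on treated collagen would argue against general toxicity at your dose. Dying cells also typically shrink, bleb and float off singly or in loose, ragged groups. Tight compaction is what living, E-cadherin-rich cells such as MCF-7 do when their adhesion to one another outweighs their grip on the dish. Cell death is therefore an unlikely explanation for the pattern you describe.

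A difference between these coatings is also biologically reasonable. Fibronectin is readily cleaved by cathepsin G, and the cells use different integrins to attach to fibronectin and collagen. A dense collagen film could keep providing anchorage while the fibronectin surface loses it, although the images would not identify that mechanism.

You could say that cathepsin G-induced condensation of MCF-7 cells depends on the culture substrate. With the coatings prepared as you describe, 0.5 mU/mL for 24 hours produces compact clumps on fibronectin, whereas cells on type IV collagen largely resist the effect and remain spread.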